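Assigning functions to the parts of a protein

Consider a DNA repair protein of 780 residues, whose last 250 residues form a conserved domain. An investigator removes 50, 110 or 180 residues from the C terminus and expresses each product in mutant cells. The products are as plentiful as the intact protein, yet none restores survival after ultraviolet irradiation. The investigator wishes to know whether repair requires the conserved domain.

These constructs cannot settle the matter, because each retains an incomplete domain. Such a fragment may misfold, misdirect the protein or inhibit neighboring domains, even when accumulation is normal. Activity can therefore disappear with partial removal and reappear with complete removal.

The informative construct ends near residue 530. Prepare several versions around that boundary, and compare their survival curves with those of intact and null controls. Reproducible survival above the null shows that the domain is dispensable for some activity. Failure at every endpoint supports a requirement, particularly if the remainder demonstrably folds.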